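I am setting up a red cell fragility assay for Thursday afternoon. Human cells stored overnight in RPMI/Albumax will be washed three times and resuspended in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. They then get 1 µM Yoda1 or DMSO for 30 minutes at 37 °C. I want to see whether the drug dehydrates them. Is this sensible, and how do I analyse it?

A single half-hour reading is the standard approach, and its weakness is that it misses a slow response. That matters when cells receive 1 µM Yoda1 in RPMI/Albumax, where curves track vehicle for some 3 hours and separate only near 6. Your cells, however, meet the drug after being washed into saline with 2 mM calcium. Dehydration there is evident within 30 minutes, so go ahead as planned.

Split each donor's suspension between drug and an equal concentration of DMSO. When the incubation ends, transfer 10 µL portions into wells holding 250 µL of progressively more dilute saline. Leave them for 5 minutes, pellet the intact cells, and measure released haemoglobin at 415 nm.

Fit lysis against tonicity with a four-parameter sigmoid and record its midpoint, C50. For each donor, report ΔC50 = C50(Yoda1) − C50(DMSO). Expect a negative value, since shrunken cells can take up more water before bursting. If the curves coincide in this buffer, troubleshoot the stock and the assay.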